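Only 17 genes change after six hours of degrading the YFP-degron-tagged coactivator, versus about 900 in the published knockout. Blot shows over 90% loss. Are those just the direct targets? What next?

They are probably enriched for direct targets, but are unlikely to be the complete set. A gap this size is common, because a knockout accumulates days of secondary effects and adaptation. Assuming this was ordinary RNA-seq, six hours also misses stable mRNAs: even complete shutoff lowers a transcript with a ten-hour half-life by only about a third.

Start with the data you have. Check whether the 17 mostly go down, as expected for a coactivator, and whether the published genes shift in the expected direction as a group. Then count intronic reads, which track transcription more closely and work best in rRNA-depleted libraries.

These are the explanations I'd consider for missing targets, likeliest first:

- The mRNA hasn't had time to fall, or small changes missed your cutoff. Stronger intronic changes or a collective shift would support this, and nascent RNA measurements should recover them.
- The tag or leaky degradation has already weakened the protein. Genes that need high activity would then have little left to lose, even while others still respond. Compare untreated tagged cells with parental cells for protein level and expression of the published targets. If those genes have already moved, YFP's bulk may be responsible, so try just the degron and a short epitope such as HA, change the tag position or use a tighter degron. If they match, keep the line.
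- The remaining protein is enough. Blot the chromatin fraction, and use YFP flow cytometry to distinguish uniform loss from a nonresponding minority. Optimise the dose or reclone accordingly.
- A global decrease was normalised away, which spike-ins added per cell will reveal.

Next I'd run TT-seq or PRO-seq as soon as the protein is gone, typically at one to two hours, and again at six, with three replicates, spike-ins and parental cells with and without ligand. Add ordinary RNA-seq at 24 and 72 hours. Genes that respond early and are bound in anti-GFP ChIP or CUT&RUN, which recognises YFP, are your best direct targets.

If prolonged depletion approaches the knockout, timing explains the gap. If it doesn't, knock the gene out in your own cells, since the published result may reflect a different background or clone.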